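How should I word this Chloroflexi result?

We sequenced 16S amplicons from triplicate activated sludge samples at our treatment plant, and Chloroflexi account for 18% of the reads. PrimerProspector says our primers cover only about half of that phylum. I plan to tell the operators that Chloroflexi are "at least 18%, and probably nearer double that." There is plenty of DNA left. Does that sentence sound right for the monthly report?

Best answer: Hold off, because 18% could be too high. Your plant's lineages may amplify better than their neighbours, whatever the database predicts. Use that leftover DNA for qPCR of Chloroflexi, other major groups and total bacteria. Calculate read fraction ÷ (group copies ÷ total copies), and see whether your triplicates sit consistently above one (inflated) or below it (depleted). Also redo the coverage check by simply counting mismatches, which may reflect reads better than weighted scores do. The evidence here is sparse and supplies no correction factor. Since qPCR primers have biases too, check any large discrepancy with shotgun data.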